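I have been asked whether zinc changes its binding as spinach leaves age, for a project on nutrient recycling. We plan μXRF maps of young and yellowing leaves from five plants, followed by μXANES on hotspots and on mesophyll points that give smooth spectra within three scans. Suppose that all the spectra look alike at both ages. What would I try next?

My first impulse would be to add mesophyll points, but they would have to meet the same standard of detectability as everything else. Repeating observations with one blind spot increases confidence without increasing coverage. In pet faeces, two PCR assays can agree on one type of the parasite Giardia while both miss a second type, probably because they favour the same DNA in a mixture.

My hotspots and mesophyll points are the two assays, and thinly spread zinc is what both could miss. It might make up most of the leaf's total. If ageing changed that pool, I would wrongly report that binding stays constant. I cannot predict whether it does change.

Mesophyll that gives a smooth spectrum so quickly may be moderately zinc-rich, and can resemble hotspots even when the leaf as a whole has a different dominant ligand. So I would next compare hotspots with bulk XANES at each age. I would keep matched tissue frozen, to avoid mixing zinc with vacuolar acids, and use the same standards and energy calibration throughout. If no mixture of microbeam spectra reproduced the bulk, I would suspect a missed pool or a preparation artifact. I would judge the effect of age from the bulk spectra.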